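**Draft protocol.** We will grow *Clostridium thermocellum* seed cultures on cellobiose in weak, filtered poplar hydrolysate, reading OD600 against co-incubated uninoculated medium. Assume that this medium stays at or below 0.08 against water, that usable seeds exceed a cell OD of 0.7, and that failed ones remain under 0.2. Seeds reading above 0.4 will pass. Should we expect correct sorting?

**Comments.** Biomass particles might seem likely to imitate cells, but the liquor is filtered and the substrate dissolves.

The cells do share their wavelength with coloured material, and a background that fades conceals gains. Wild-type and tolerant *C. thermocellum* can lighten poplar hydrolysate enough to give negative readings, so calling a flat culture a non-grower requires its own supernatant blank or an independent biomass measure.

To change your decision, however, fading would have to carry a seed across the cutoff. The cells cannot remove more absorbance than the medium has. Even complete bleaching leaves a usable seed above 0.62, and it cannot lift a failed one. Expect correct sorting.

1. Zero on the co-incubated medium.
2. Mix and read each seed.
3. Pass those above 0.4, and record the others as too thin to use.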